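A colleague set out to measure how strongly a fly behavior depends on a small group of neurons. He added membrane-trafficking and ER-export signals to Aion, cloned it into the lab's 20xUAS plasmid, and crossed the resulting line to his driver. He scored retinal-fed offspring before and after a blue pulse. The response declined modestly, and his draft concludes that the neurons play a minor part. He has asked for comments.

The conclusion assumes that the animals were normal before the pulse, and nothing here tests that. With these signals, Aion at 20xUAS can impair behavior before it is switched on. Much of the neurons' contribution may therefore have been missing from the first measurement.

He should compare retinal-fed, never-activated offspring with both driver-only and effector-only controls. If they match, he can keep the line, since strong expression is not always harmful. KCR1 with the same signals, for example, is normally started at 20xUAS.

If they differ, he should remove stray light, apply 595 nm light to close any open channels, and repeat the test. Should the deficit remain, he should rebuild at 5xUAS in the same landing site and recheck the baseline. That is the better starting level for this construct, although it has support from only one neuron type.

Before calling the role minor, he also needs recovery after closing light and inhibition comparable to that from GtACR1 or Kir2.1 under his driver.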